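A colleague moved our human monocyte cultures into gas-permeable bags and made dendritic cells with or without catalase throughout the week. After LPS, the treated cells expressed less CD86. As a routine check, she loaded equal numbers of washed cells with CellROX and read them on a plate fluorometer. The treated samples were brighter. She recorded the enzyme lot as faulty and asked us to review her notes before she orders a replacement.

The brightness gives no reason to reject the lot. Catalase acts in the medium, whereas CellROX reports on cells that have had a week to adjust. Outside peroxide can drop by roughly a third while the inside signal grows by more than half, possibly because the cells compensate.

She should sample both compartments from each bag. Amplex UltraRed with peroxidase on the supernatant will show whether scavenging occurred. For the cells, she should subtract each arm's unstained reading and calculate treated over untreated fluorescence per donor.

The more valuable question is whether the extra oxidant lowers CD86. She should split control and catalase cultures among vehicle, the antioxidant MitoQ at 20 nM, and the oxidase inhibitor DPI at 10 µM, adjusting doses until fluorescence falls with viability intact. Reversal of the CD86 deficit would point to an oxidant excess. Reproducing or worsening it would point to a shortage.

Support for this explanation is still slight, so she needs that test before adopting it. Even a rescue would leave the oxidant's identity and origin open.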